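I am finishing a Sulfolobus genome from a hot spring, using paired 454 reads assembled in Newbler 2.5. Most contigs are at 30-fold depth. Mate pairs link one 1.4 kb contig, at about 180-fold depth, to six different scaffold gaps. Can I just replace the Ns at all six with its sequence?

Align it to each pair of flanks first, because pasting would duplicate any overlaps. This looks like six collapsed copies, and the contig's tips may belong to just one locus, so true placements need not match end to end. Accept correctly oriented local overlaps above roughly 95% identity that extend into the gap, even when a tip disagrees. At each site, trim that tip, keep the unique flank's sequence, and count the overlap once. No tip-length limit is established, so check whether discarded tips match another gap's flank, then confirm mate-pair spacing.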